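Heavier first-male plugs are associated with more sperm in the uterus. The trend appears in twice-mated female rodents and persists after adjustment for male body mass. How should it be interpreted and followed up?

First check how the first male's plug was identified. If it was the piece nearest the cervix after both matings, its mass may not all be his. In bank voles, and possibly other rodents, that piece can contain both males' material even after a clean split, so a large second ejaculate could raise both its mass and the sperm count. Treat those masses as missing. Retest using each male's plug from a rested single mating, or seminal vesicle mass if it predicts single-male plug mass in your animals.

If the masses are securely his, the most plausible reading is that heavier plugs go with more of the first male's own sperm, either because they help transport and retain them or because males delivering large plugs also deliver large ejaculates. Adjusting for body mass separates neither, since it is a weak guide to ejaculate size. The count also pools both males, so the second male could be supplying extra sperm in response to a substantial plug. It does not yet show a paternity advantage.

In the existing data, check that a few females are not driving the trend, and account for repeated use of males. Then consider the interval between matings, time to dissection, female size, sexual rest and testis mass, adding only a few predictors at once. Timing matters especially, because plugs and sperm are both lost over time, which could create the association by itself. If videos exist, ask whether heavier plugs stayed in longer and whether that explains the counts.

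Next, I would run single matings with dissection at a fixed time, say 30 minutes. The same slope without a rival would point to ejaculate size or initial transport. To test retention, randomly assign females to early plug removal or sham handling, then count uterine and oviductal sperm after one to two hours. Ten to fifteen per group is a reasonable start, refined using your observed variance. Fewer sperm after removal would show that the plug itself matters, though not that extra mass does. Clamp the tract before cutting and count blind, since leakage during dissection could mimic the effect.

If the association appears only after double mating, separate the contributions. A vasectomised second male disturbs the plug without adding sperm, while a vasectomised first male isolates the second male's response. Both still deposit plug material. Quantitative genotyping of recovered sperm is better if both must be fertile. Finally, genotype embryos from a separate group to see whether heavier plugs actually win more fertilisations.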